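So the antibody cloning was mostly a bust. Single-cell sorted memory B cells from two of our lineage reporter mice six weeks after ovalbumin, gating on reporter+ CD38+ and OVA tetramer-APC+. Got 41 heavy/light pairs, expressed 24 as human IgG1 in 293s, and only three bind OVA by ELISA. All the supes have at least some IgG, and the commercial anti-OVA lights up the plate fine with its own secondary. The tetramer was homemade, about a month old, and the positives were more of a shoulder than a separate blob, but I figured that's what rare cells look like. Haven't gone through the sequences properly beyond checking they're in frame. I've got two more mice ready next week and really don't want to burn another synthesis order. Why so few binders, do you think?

Most likely the shoulder was largely background, so most sorted cells were never OVA-specific. With rare cells and a single-color probe, false positives easily outnumber real ones. In order, I'd consider these causes.

1. The cells bound APC, streptavidin or aggregates. Make fresh tetramers in two colors, such as APC and BV421, at about four biotinylated OVA per streptavidin, and spin before use. Titrate around 5 to 10 nM. Prestain with an irrelevant-protein decoy on a distinguishable APC tandem, then take only decoy-negative cells on the double-positive diagonal.

2. Some are real but weak. Tetramers capture low-affinity cells, especially IgM memory, whose antibodies fail as soluble IgG. Your reporter also presumably marks unrelated responses. Add IgM-negative, IgD-negative, GL7-negative and, if you used alum, IgG1+ gates.

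3. The ELISA is missing some. Your three positives show that the anti-human secondary works, but poor expressers could still look negative. Quantify the IgG and retest at 10 µg/ml, concentrating where necessary.

The quickest test uses the supernatants you already have. Run all 24 against OVA, streptavidin alone, streptavidin-APC, streptavidin-captured biotinylated OVA and blocked empty wells. Binding to streptavidin or APC without OVA confirms probe binders, binding only to captured OVA suggests that coating hides the epitope, and binding everywhere means polyreactivity. Blanks throughout leave sorting noise or low affinity.

Also put all 41 pairs through IgBLAST, and check isotype if your reads reach the constant region. Switched, mutated, expanded clones are the best bets, especially relatives of your three binders among the 17 unexpressed pairs.

Before next week, test the new tetramers on anti-human IgG beads loaded with one of your binders. On the day, set gates against an unimmunized mouse and index sort. If there is no clear excess over that control, boost the second mouse and sort seven to ten days later, provided recall cells suit your question. Then synthesize just six to eight pairs before ordering the rest.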